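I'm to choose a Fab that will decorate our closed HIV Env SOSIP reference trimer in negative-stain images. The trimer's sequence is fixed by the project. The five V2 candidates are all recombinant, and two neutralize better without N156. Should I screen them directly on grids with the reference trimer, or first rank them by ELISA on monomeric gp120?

On grids I'd be judging binding inside an assembly, where a perfectly good site can be walled off by other subunits. Those two candidates fit the pattern. They may need occluded-open Env, with the protomers rotated outward, and so turn up only on stray protomers without having broken anything. If I wanted their structures on trimers, I'd try N156Q, checking PGT145 binding and trimer integrity first.

But could hidden sites make me choose wrongly? I need a label for this exact trimer, whose sequence can't change. A Fab that can't reach its site is unsuitable, however well it binds elsewhere. The gp120 ranking might even promote such a Fab.

I'll go straight to grids, incubate each candidate in excess with the unchanged reference, and pick the one that decorates the most intact trimers.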